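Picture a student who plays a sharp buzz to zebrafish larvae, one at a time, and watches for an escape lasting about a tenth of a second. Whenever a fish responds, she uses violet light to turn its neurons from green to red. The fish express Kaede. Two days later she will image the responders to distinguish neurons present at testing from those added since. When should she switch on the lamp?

Most of you would illuminate straight after the escape, and here you would be right. Waiting matters with CaMPARI2, whose conversion depends on calcium and captures brief bursts best some 500-750 ms after the stimulus. Reports on that are mixed, so you would check it on your own rig. But she has Kaede, which converts whether or not a neuron has fired. There is no activity window to hit. She should expose each responder when convenient, confirm thorough conversion, and later look for green cells that contain no red.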